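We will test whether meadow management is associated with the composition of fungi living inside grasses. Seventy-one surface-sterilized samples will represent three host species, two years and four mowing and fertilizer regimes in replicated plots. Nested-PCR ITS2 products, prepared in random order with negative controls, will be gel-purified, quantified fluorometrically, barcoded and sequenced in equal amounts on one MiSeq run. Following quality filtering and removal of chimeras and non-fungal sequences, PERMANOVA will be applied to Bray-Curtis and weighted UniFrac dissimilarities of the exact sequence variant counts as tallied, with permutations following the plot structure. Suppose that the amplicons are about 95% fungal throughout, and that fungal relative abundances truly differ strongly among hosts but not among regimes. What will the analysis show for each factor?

Bray-Curtis dissimilarity on raw counts responds to library size as well as composition, whereas weighted UniFrac is normally calculated from proportions and is much less sensitive to it. Depth could create a false effect if it tracked host, year or regime, but this design gives it little means of doing so. Pooling equal amounts of amplicon breaks the link between fungal biomass and read number, preparation is randomized, and all samples share one run. Because about 95% of amplicons are fungal throughout, removing other sequences trims every group similarly. The remaining variation in depth should be unrelated to the factors, adding some residual scatter to Bray-Curtis without hiding a strong difference.

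PERMANOVA should therefore show a clear host effect with both measures, its size in UniFrac depending on how distantly related the differing fungi are. Management should explain little variation and be nonsignificant, apart from the usual chance of a false positive. We will read this as communities that differ among grass species, with no detectable association with mowing and fertilizer regime.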